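Can a stronger stimulus hide the very response you want? Environmental bacteria given a customary high ultraviolet dose may show almost no induced mutation, although a small dose induces plenty. Excessive killing is probably to blame, since only survivors can be counted, and regrowth makes the culture look normal.

The general point is that a treatment can help and harm at once, with harm dominating at high doses while routine observations still look reassuring.

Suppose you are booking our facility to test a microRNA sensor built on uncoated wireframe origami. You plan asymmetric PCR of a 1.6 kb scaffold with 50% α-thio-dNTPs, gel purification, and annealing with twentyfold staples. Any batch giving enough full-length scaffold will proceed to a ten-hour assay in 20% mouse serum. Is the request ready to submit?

We would query it, because a high dose is being approved on the amount of material recovered. Quantity can hold up well after function has begun to fall. The thio share is your ultraviolet dose, misfolding is the hidden loss, and a respectable band is as misleading as the regrown culture. You would overestimate the number of working sensors and might abandon a sound design.

With these scaffolds, folding fails well ahead of synthesis. It is impaired at 35% and poor at 50%, possibly because pairing is weaker, and additional staples give no visible improvement. The best serum survival comes at about 15–20%, which roughly doubles the intact fraction at ten hours, to around half. Please request 160 µM normal dNTP plus 40 µM α-thio-dNTP for each base, with microscopy against an unmodified control. For a new geometry, compare 0, 10, 15, 20 and 35% in one serum lot, and select on folding and survival.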